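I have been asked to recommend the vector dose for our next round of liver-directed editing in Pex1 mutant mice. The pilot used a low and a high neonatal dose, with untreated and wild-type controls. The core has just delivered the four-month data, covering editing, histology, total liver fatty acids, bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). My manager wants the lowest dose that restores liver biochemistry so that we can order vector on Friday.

If I require every lipid to normalize, I could reject a sufficient dose. C26:0-LPC is a small pool with its own supply and turnover, and it can remain high despite more vector while total hepatic C26:0 recovers.

I will rank doses by (untreated − treated) / (untreated − wild type), with confidence intervals, for hepatic total C26:0, phytanic acid and C27 bile acid intermediates. If these recover and editing and histology agree, unchanged LPC alone will not justify escalation. Evidence covers only one model through four months, so I will keep monitoring it.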